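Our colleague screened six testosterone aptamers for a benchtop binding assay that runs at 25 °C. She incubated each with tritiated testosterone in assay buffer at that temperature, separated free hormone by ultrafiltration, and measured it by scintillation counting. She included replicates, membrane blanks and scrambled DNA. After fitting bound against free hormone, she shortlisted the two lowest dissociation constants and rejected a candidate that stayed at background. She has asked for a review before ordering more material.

Screening at one temperature is the usual approach, and its flaw appears when the readout depends on a change of shape. On an aptamer transistor, for example, a real binder can look silent at one temperature and give opposite signals on either side of it.

Here, radioactivity tracks the hormone itself, so bound testosterone is detected whether or not the aptamer refolds. She also screened at the working temperature. The background result therefore means weak or absent binding in her assay. Her ranking stands, and she should order the two shortlisted aptamers.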